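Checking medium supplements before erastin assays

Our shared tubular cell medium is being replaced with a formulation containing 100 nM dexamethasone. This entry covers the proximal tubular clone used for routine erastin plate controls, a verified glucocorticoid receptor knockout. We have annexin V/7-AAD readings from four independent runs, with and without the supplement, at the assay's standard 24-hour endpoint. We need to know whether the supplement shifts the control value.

The usual first choice is a paired comparison at the standard endpoint, and it is appropriate here.

1. Check the clone's record. In tubular cells with a working glucocorticoid receptor, dexamethasone can increase early erastin death yet reduce later death, apparently because ferritin induction and lower labile iron come to outweigh glutathione loss. Such cells need a time course with iron measurements. That protection requires the receptor, which this clone lacks, so proceed with the existing readings.

2. Count double-negative cells as viable, using the same gates throughout, because shifting gates can create a difference.

3. Inspect the wells without erastin and the routine ferrostatin-1 controls. These show whether the cultures were healthy and the killing was ferroptotic.

4. Divide viability with supplement plus erastin by viability with erastin alone within each run. Pairing limits the influence of daily variation.

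5. Report the geometric mean ratio and its confidence interval. Accept the supplement if the interval lies within the assay's tolerance, since a nonsignificant difference alone does not show equivalence.

6. Record the clone and endpoint with the decision, because the approval covers those conditions.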